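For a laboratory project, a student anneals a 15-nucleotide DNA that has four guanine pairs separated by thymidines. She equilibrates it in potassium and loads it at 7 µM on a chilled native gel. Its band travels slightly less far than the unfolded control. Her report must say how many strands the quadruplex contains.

**Does the band settle it?**

No. Loop topology alone can slow a two-tetrad monomer into the zone where multimers run.

**What would support one strand?**

She should look for several imino peaks above 12.0 ppm, immediate loss of all imino signals in D2O, and matching slow heating and cooling curves near 7 µM.

**Would dimers in a 400 µM NMR sample contradict that?**

They need not, since concentration drives association. She should dilute DNA and potassium tenfold, separately, and identify monomer peaks by their relative growth.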